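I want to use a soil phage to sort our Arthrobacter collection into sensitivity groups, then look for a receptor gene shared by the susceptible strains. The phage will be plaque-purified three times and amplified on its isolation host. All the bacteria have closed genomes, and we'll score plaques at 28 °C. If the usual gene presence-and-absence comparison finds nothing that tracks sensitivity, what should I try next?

Best answer: The usual suspect would be genes lost in assembly gaps, but your closed genomes dispose of that.

Look instead at the probe that defines your groups, whose singleness rests entirely on how it was prepared. When a probe contains two active things, its positives combine two sets, each with its own explanation. A search for one feature common to them all can then fail even with flawless data.

Your susceptible group could include strains infected by either of two phages using different receptors. It would be too large for either phage, and you might discard the true receptor gene because some apparent hosts lack it. Bacterial defences or small receptor variations could also spoil the association, so this is a possibility to test.

Three rounds of plaque purification can leave unrelated phages in one tube. Nobody knows how often, and aggregation and prophage release are only candidate causes. For now, the sensitivity pattern describes your stock. Before adding strains, sequence the very lysate used for typing, assemble it without a reference, and inspect each well-covered contig. Get electron micrographs and plot individual capsid and tail measurements. With two genomes and two clear size classes, compare ratios: a tape measure gene half as long again suggests a tail about half as long again. Identify plaques from each sensitive strain by genome-specific PCR, including an uninfected lawn control. If the stock is mixed, try separating it on different hosts, verify each phage, and repeat the typing and gene search for each.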